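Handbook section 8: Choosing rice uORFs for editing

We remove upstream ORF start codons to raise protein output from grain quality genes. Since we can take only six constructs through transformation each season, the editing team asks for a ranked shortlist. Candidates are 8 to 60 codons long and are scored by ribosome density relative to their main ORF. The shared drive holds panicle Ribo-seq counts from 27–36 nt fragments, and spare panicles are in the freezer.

A ranking taken straight from those counts could place good short candidates too low. The libraries omit footprints of about 21–25 nt, which are assigned to ribosomes with empty A-sites and occur despite cycloheximide. These can be overrepresented around starts and early codons, which make up most of a small uORF. Enrichment at stops and in leaders rests on one lab's work. Results elsewhere are mixed, so test the effect before ordering constructs.

1. Titrate RNase I on spare tissue until gradients show both monosomes and disomes. Paired ribosomes gather at many conserved uORF stops and would otherwise be missed.
2. **Excise 20–38 nt from the monosome RNA.** This is the essential step, since no analysis can restore discarded fragments. Take 50–75 nt from the disomes.
3. Set class boundaries by mapping both ends of each read length around stop codons, because sizes shift with digestion. Expect a common 5′ end and 3′ ends about 8–12 nt apart.
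4. Test short reads for periodicity to support a ribosomal origin. They usually form a small class, though they can approach half, so a modest peak is acceptable.
5. Scale each class to its own total and inspect starts, the first 25 codons and stops. This exposes enrichment even in a scarce class.
6. Compute short, long and combined reads per codon in both ORFs. Ignoring disomes, corrected score = long-only score × (long fraction on the main ORF ÷ long fraction on the uORF). Do this for each gene, because a uORF that stalls ribosomes with filled A-sites may behave differently.
7. Examine disomes separately for queuing. At stops, their 5′ ends sit about 30 nt upstream of the monosome's when collided, or 33 and 36 nt with gaps of one and two codons.
8. Rank on combined scores and flag candidates that moved. Shifts may be slight. Confirm the finalists with reporters, since occupancy alone does not prove repression.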